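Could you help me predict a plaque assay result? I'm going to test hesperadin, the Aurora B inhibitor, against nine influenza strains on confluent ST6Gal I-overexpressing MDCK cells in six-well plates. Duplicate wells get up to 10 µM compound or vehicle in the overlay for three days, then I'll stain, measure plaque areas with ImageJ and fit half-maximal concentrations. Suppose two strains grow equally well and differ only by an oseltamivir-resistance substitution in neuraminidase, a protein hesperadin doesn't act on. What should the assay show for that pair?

Let's start with what we're comparing. Each strain's plaque area under hesperadin is scaled to its own vehicle wells, and then we compare the two curves. The strains share the cells, overlay and incubation time, and the drug doesn't act on the one protein that distinguishes them.

We should consider host toxicity, because three days with an Aurora B inhibitor could damage the monolayer and shrink plaques without any specific antiviral effect. Vehicle wells wouldn't correct for that. Confluent MDCK cells divide little, which blunts the mitotic effect, but other kinases may be hit near 10 µM. Would that damage cancel between strains? To separate the curves, it would have to hinder one virus substantially more than the other, and two equally fit viruses using the same host machinery give us no reason to expect that. Toxicity could shift both values or make the top doses unreadable, but it shouldn't create a difference.

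We might also ask whether the substitution matters indirectly. Resistance mutations can weaken neuraminidase, and these cells carry extra α2,6-linked sialic acid, so viral release could suffer. But we've supposed equal growth, and each strain has its own baseline. Hesperadin would have to change receptor density or release enough to expose a hidden defect, which is unlikely.

So we should see plaques shrink with dose in the same way for both strains, with overlapping curves and half-maximal concentrations that agree within assay scatter, roughly twofold. The oseltamivir-resistant strain should show no cross-resistance to hesperadin. Uninfected wells given the same doses for three days, with a viability readout, will tell us how much of that shared inhibition we can call selectively antiviral.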